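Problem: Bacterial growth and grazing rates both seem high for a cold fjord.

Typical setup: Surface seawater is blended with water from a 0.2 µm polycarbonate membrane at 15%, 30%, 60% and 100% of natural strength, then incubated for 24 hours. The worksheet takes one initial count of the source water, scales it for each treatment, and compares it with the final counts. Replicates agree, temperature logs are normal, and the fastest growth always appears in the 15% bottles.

Likely cause: The worksheet omits bacteria supplied by the filtered water. Even an intact membrane commonly lets through about a tenth of coastal prokaryotes. Material matters: allow roughly 2-23% for polycarbonate, compared with 9-15% for polyethersulfone.

Repair existing results: Replace each initial value with source count × [D + (1 − D) × f], where D is the proportion of unfiltered water. Begin with f = 0.1. A 15% bottle then starts at 23.5% of the source count, removing about 0.45 per day of spurious growth. Recompute ln(final/initial) per day and refit against the original D values. Repeat with f = 0.02 and 0.23 to show the uncertainty.

Confirm: Filter fresh water using the same membrane and volume, then divide its count by the unfiltered count to obtain f. Set the cytometer to detect faint, very small cells. These are real organisms, so never deduct them as background.

Prevent recurrence: Count all bottles immediately after mixing, and incubate some diluent separately. It favours groups such as Pelagibacterales and can grow differently from the source community. A 0.1 µm filter may help, but recount afterwards.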